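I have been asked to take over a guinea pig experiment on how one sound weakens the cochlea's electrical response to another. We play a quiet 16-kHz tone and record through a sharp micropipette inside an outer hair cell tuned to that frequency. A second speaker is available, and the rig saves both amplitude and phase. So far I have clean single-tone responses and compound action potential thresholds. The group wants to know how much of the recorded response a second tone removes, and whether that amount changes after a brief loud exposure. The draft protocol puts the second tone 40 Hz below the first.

Will such close spacing leave me enough signal? It causes trouble at the round window, where the electrode sums currents from many cells. A nearby suppressor acts on the probe's traveling-wave peak, where phase rotates quickly and neighboring currents largely cancel. In a chinchilla at 4 kHz, I would expect the removed part to lie about 18 dB below the whole response, and I would prefer a probe an octave below the suppressor.

But our pipette is inside one cell. That cell's own receptor potential dominates the recording, so there is no sum over places in which cancellation could occur. A nearby tone drives this cell well, and I will keep the draft's spacing.

1. I will confirm the cell's best frequency and note its resting potential.

2. I will play 16,000 and 15,960 Hz from separate speakers, starting at 30 and 55 dB SPL respectively. A 100-ms analysis window holds whole cycles of both and separates them.

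3. I will interleave probe-alone and two-tone presentations so that drift affects both equally.

4. At 16,000 Hz, I will subtract complex amplitudes: removed response = V(probe) − V(both tones). Using magnitudes alone would miss any phase change.

5. I will repeat the measurement, estimate noise from half the difference between repeats, and average until the baseline result is at least 6 dB above it. A short pilot will tell me how long that takes.

6. After the exposure, I will repeat everything at the same levels and recheck the action potential thresholds. I will also check the resting potential, since a failing impalement could imitate damage.

I will report the probe-alone and removed responses together, before and after exposure, as properties of this cell at the 16-kHz place. The protocol can go ahead as drafted.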